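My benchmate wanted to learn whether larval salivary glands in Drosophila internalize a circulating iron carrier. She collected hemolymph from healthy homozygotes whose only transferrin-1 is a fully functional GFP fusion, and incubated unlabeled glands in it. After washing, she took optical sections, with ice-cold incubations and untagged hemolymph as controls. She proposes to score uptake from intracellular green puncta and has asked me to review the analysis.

Her analysis is appropriate. GFP can miss an iron source when a few tags represent thousands of atoms, as with ferritin, or when tagging prevents receptor binding. That situation calls for rescuing iron-starved tissue. Her carrier, however, is a functional transferrin fusion with about one tag per iron atom, so neither concern applies.

She should subtract the untagged background, count puncta inside the cells at fixed settings, and compare warm with cold incubations. An excess in the warm glands supports internalization of the protein, which is what she asked.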